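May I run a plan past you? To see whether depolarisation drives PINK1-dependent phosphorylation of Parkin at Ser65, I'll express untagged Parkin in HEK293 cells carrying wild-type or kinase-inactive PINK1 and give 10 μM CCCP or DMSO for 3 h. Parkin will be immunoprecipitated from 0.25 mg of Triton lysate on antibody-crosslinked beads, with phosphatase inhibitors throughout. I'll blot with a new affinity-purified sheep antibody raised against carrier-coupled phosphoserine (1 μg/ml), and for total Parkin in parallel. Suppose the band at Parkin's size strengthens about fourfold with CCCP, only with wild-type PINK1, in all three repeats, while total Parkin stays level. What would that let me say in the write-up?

I'm looking first at what the antibody can distinguish. Its immunogen was phosphoserine on a carrier, with none of Parkin's sequence around Ser65, so it is at best a general phosphoserine reagent. Parkin has other phosphorylatable serines, and any that respond downstream of PINK1 could give this pattern. Ser65 is the likeliest contributor given established biology, but neither the DMSO nor the kinase-inactive comparison identifies the residue. Basal signal from other sites wouldn't cancel in the ratio either, so fourfold need not be the change at any one site.

Could the band be another protein? It would have to co-precipitate, co-migrate and respond to PINK1, which is less likely with overexpressed Parkin dominating the precipitate. Crosslinking limits heavy-chain contamination, and ubiquitinated Parkin carrying phospho-ubiquitin should run higher.

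I'd write that CCCP increases phosphoserine immunoreactivity of immunoprecipitated Parkin about fourfold, dependent on PINK1 kinase activity. I couldn't claim that this demonstrates Ser65 phosphorylation or direct phosphorylation by PINK1. To assign the site, I'd run S65A Parkin alongside, with a phosphatase-treated control, and confirm by mass spectrometry or a validated antibody against the phospho-Ser65 peptide.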